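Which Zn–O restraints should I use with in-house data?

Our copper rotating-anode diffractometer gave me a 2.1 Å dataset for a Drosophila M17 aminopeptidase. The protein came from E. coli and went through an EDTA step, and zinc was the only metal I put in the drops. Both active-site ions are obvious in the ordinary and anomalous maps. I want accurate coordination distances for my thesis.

Use 2.0–2.1 Å, but only once you know it is zinc. Manganese acquired in E. coli can outlast EDTA and added zinc at both M17 sites. There is too little evidence to give odds. Zinc restraints would mask its longer bonds, about 2.15–2.2 Å, and at your wavelength manganese actually scatters more anomalously than zinc.

Send a crystal, back-soaked to remove free metal, to a tunable beamline. A standard run near 1 Å is insufficient because both elements show peaks there. Request a fluorescence spectrum (Mn emits at 5.90 keV, Zn at 8.64 keV) plus datasets at 0.98 and 1.305 Å, which bracket zinc's edge.

Process with Friedel pairs unmerged, and make both anomalous maps with the same model phases and resolution. Going to 1.305 Å, zinc loses about 80% of its signal and manganese gains about 60%. Sulfur peaks help calibrate the maps. Iron through copper also gain, so check the spectrum before choosing restraints.

Without beamtime, compare your metal and sulfur anomalous peaks, get elemental analysis, and call the assignment provisional.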